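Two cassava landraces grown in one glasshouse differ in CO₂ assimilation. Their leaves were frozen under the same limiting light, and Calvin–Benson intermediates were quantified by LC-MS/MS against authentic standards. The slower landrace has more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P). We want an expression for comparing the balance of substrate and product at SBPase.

The measured SBP amount, T, arises as the sum of cycling SBP, A, and any inactive SBP or indistinguishable compound, U. Standards calibrate T = A + U without separating its terms. In cassava, U can be about half of T.

Now supply ¹³CO₂ under growth conditions, sampling over an hour to find the plateau. Assume that A turns over completely and U never labels. After natural-abundance correction, the wholly unlabelled fraction is m₀ ≈ U/T, so the active fraction is f = A/T ≈ 1 − m₀.

If mᵢ is the fraction with i of its seven carbons labelled, enrichment is E = Σ(i × mᵢ)/7. Only A contributes, so E divided by the enrichment of well-labelled intermediates should also give f.

Treating S7P likewise yields:

Active ratio = (SBP × f_SBP)/(S7P × f_S7P).

The fractions need not cancel between landraces, so measure them in each. Because the derivation rests on assumed turnover, report the total ratio too. Without f, keep only conclusions that hold with SBP omitted. Neither ratio proves flux control.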